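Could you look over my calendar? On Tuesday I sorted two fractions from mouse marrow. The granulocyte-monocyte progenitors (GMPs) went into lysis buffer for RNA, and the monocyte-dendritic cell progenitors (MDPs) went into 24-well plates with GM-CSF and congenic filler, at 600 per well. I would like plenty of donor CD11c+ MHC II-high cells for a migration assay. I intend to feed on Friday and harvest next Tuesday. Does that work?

Yes, keep next Tuesday. A three-week culture is needed when the plated cells are GMPs or similarly slow progenitors, whose dendritic cells peak after the second week and are mainly CD32b-positive. Your GMPs were lysed, and the plates received MDPs, whose dendritic cells peak by about day 7. Replace half the medium with fresh GM-CSF medium on Friday. On day 7, pipette off the floating and loosely attached cells gently, then sort live, donor-marked, CD11c+ MHC II-high cells. Expect most to be CD32b-negative, which is normal at this age.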